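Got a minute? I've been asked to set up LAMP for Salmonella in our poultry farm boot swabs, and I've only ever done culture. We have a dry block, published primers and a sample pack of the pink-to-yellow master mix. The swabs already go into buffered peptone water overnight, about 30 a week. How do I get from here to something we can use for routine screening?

Keep your overnight enrichment, run LAMP on a boiled extract, and compare it with culture before relying on it.

- Spin 1 mL of enrichment at about 10,000 g for 5 minutes, wash the pellet in saline and resuspend in 200 µL nuclease-free water. The colour change depends on pH, so carried-over broth can distort it.
- Heat at 95 to 100 °C for 10 minutes, cool and spin again.
- Make a 10x primer mix with 16 µM FIP and BIP, 2 µM F3 and B3, and 4 µM loops.
- Combine 12.5 µL 2x master mix, 2.5 µL primers, 8 µL water and 2 µL supernatant. Tubes should start pink.
- Incubate at 65 °C for 30 minutes in snug holes, with mineral oil if there's no heated lid. Yellow is positive. Repeat orange results at 1:10.

Include a positive, a water control and an extracted broth blank each run, plus spiked duplicates initially to check for inhibition. Prepare mix away from cultures, and never open finished tubes.

Test your usual serovars, some non-Salmonella isolates and replicate Salmonella-free swabs spiked in tenfold steps from 1 to 10,000 CFU before enrichment. Weak reactions can amplify without making enough acid to turn yellow, even with primers that work well on pure DNA. If colour misses levels that culture detects, have those extracts checked by qPCR and try 40 minutes, rechecking that negative controls stay pink.

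Then run alongside culture for six to eight weeks, aiming for at least 20 positives, spiked if necessary. Treat pink results as unconfirmed until the methods agree, including on low spikes. After that, culture just the positives from the retained broth. Statutory samples still need an approved method.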